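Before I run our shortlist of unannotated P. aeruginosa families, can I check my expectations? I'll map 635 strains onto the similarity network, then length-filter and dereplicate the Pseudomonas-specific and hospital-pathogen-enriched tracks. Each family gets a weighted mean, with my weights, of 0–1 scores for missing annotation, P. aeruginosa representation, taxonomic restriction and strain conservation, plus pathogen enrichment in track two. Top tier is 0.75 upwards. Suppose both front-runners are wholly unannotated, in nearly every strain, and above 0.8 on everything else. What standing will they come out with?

Your weighted mean has to lie between its lowest and highest inputs, provided the weights are non-negative and you divide by their sum. For these two families, missing annotation scores 1, conservation is roughly 0.95 or better, and everything else exceeds 0.8. Even putting all the weight on the weakest input therefore leaves them above 0.8, against a threshold of 0.75.

One thing to consider is whether the fifth term dilutes scores in track two. With equal weights and the remaining inputs set at 0.8, track one gives (1 + 0.95 + 0.8 + 0.8)/4, or about 0.89. Adding pathogen enrichment at 0.8 gives 0.87. That costs about 0.02 against a margin of about 0.14, so it cannot change the tier.

The other is saturation. In a shortlist already selected for lacking annotation, most families will score at or near 1 on that term. With equal weights, they then need to average only about 0.67 on the other terms in track one, or 0.69 in track two, to reach 0.75. The top tier could therefore be well populated, but because your cutoff is an absolute score, other families cannot push these two out. Length filtering and dereplication come before scoring, so their effects are already reflected in the values you have supposed.

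Both front-runners will come out in the top tier, above 0.8 whatever weights you choose and probably around 0.9 or a little higher with reasonably balanced ones. Their exact scores and order will depend on your weights and their individual inputs, and the standing marks them as leading candidates for follow-up under your criteria.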